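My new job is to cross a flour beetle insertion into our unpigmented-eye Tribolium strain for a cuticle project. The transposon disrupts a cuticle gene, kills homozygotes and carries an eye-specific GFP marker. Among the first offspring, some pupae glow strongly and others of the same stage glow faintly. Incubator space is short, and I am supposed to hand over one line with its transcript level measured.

I cannot discard the faint beetles yet. Marker strength depends on insertion site, so two elements may be separating, and mine could be the dimmer. Both might kill homozygotes. A wrong line might even show increased transcript, while the right one drops only modestly.

I will breed each brightness class separately, then genotype founders with one primer in the transposon and one in the cuticle gene. I will cross positives until carriers glow uniformly, then retest. I am extrapolating from limited mini-white evidence in flies, so the junction PCR must decide.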